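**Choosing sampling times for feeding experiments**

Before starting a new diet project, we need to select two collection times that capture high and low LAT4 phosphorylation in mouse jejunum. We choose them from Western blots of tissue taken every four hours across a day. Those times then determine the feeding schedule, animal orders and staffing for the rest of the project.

Most people would scrape and freeze the mucosa to capture each moment quickly. However, LAT4 can degrade so badly in scrapings that the blots cannot locate a peak.

1. Work at 0–4°C in calcium- and magnesium-free PBS, adding protease and phosphatase inhibitors at collection and lysis to protect the signal.
2. Open the jejunum, wipe it gently, and shake 1–2 cm pieces through three 10-second washes of 20 mL. This removes digestive enzymes before cells break.
3. Rotate for 30 minutes in PBS with 2 mM EDTA to loosen the epithelium, then drain.
4. Free intact villi with five gentle inversions in fresh PBS, then 15 vigorous ones in another portion.
5. Pellet and rinse the villi to remove debris. Only then sonicate and prepare membranes.
6. Confirm full-length LAT4 in a pilot, because breakdown could waste the entire series.
7. Choose the times with the highest and lowest (phospho-LAT4/actin)/(total LAT4/actin). Daily changes survive isolation, but any drift is unmeasured, so keep processing times equal.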